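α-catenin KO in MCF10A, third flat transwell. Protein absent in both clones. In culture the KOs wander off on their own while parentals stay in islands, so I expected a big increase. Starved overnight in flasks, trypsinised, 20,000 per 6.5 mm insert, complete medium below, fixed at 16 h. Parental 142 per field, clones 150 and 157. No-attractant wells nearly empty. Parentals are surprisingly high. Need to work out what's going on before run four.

My best bet is that trypsinising erases the difference. The KOs escape islands because their junctions fail, but you're seeding both lines as sparse single cells, so the parentals are freed too. Complete medium then gives both a strong EGF pull, and 16 h may let them plateau.

For run four, let junctions form first. Seed a monolayer (try 40,000 to 100,000 cells) and starve on the insert for 12 h, without serum, EGF or insulin on either side. Then move it undisturbed into complete medium. MCF10A may need different settling conditions, so check spare inserts at transfer for viability, early crossing and E-cadherin at parental cell borders.

Run your current setup alongside with equal starvation, fixing both at 6 and 16 h. If parental counts drop below the KOs only in monolayers, that points to junctions, while an early difference in sparse inserts points to saturation.

If both stay flat despite confirmed parental junctions, film islands or spheroids spreading on collagen and score cell detachment, with an α-catenin rescue. That measures the scattering directly, whereas scratch closure could mislead because KOs lose coordination.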